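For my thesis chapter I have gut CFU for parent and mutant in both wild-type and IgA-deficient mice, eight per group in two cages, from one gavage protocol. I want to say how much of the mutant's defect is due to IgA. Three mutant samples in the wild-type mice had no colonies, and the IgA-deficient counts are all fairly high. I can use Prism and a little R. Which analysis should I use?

Fit a two-factor model to log10 CFU per gram, with strain, mouse genotype and their interaction. The interaction estimates how much the mutant's defect changes without IgA at the dose you used.

Treat the three blanks as below the detection limit, using censored regression. In R's survival package, enter them at the log detection limit with detected = 0 (otherwise 1), and run survreg(Surv(logCFU, detected, type = "left") ~ strain * genotype, dist = "gaussian"). Prism's two-way ANOVA with those values set to the limit is a reasonable fallback, though it gives only a lower bound on the defect in wild-type mice.

Cagemates share gut bacteria, so that model's intervals are likely to be too narrow. Plot every mouse by cage and repeat the ANOVA on cage means. With two cages per group this has little power, but it shows whether one cage drives the result.

Report the defect in each genotype and their difference, with confidence intervals. For example, 2 logs shrinking to 0.5 is a roughly thirtyfold smaller defect without IgA. I'd avoid a percentage, which depends on the scale and will be very imprecise.

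High counts in the IgA-deficient mice could mean both strains have reached a ceiling. That would let even a mutant with a defect unrelated to IgA catch up, overstating IgA's role. Their microbiota may also differ unless they are littermates. If the gap shrinks, describe it as reduced in IgA-deficient mice at this dose, and note both caveats. To claim more, repeat in both genotypes with the usual dose and one at least tenfold lower that still establishes the parent. Sample early too, since gut counts may plateau whatever the dose. A gap that reappears in the IgA-deficient mice means part of the defect is independent of IgA.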